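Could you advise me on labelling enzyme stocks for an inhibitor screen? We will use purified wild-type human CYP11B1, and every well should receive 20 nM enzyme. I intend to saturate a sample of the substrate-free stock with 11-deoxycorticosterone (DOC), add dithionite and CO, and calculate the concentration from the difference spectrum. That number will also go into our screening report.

Dithionite reduces DOC-saturated CYP11B1 only partly, so your labels could understate the concentration. Replace DOC with 5 mM Cymal-5 in the cuvette, then add dithionite and CO. Wild type converts fully this way. Confirm that absolute spectra peak near 448 nm, without peaks at 392 or 420 nm. Separately, read DOC-saturated ferric enzyme: A393 / 0.096 gives µM in a 1 cm cell.

Your report can safely say that CO readings with DOC may run low, but assigning a fixed percentage would go too far. Label the stocks from A393, corrected for dilution.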